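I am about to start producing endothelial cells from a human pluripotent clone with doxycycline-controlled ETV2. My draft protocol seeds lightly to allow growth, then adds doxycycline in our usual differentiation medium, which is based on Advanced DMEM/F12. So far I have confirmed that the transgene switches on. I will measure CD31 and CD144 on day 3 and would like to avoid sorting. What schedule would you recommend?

Change the induction medium first. Even with ETV2 switched on, a formulation like yours can leave only around a third of the culture endothelial, whereas plain DMEM/F12 can deliver upward of 90%. Insulin in the Advanced base is a likely contributor. Unsupplemented cultures lose cells, so abandon the light seeding too.

On day −1, put 100,000–300,000 single cells/cm² onto Matrigel in mTeSR with ROCK inhibitor.

On day 0, move the nearly confluent sheet into plain DMEM/F12 with 1 µg/mL doxycycline as its sole additive.

On day 3, run your flow panel and transfer 30,000 cells/cm² to collagen IV. Feed human endothelial serum-free medium containing 2% B-27 and 20 ng/mL FGF2.

By day 5, you can hope for roughly four endothelial cells per starting cell.

Not every group finds the same medium effect, and low-copy lines may convert less well. Make your first run a pilot covering three densities in that range in both media, and choose by purity and yield per input cell.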